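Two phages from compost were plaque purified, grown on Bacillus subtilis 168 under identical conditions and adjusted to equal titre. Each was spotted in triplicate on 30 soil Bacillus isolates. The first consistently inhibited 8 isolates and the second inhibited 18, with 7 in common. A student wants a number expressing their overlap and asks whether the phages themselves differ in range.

Begin with how a zone arises. A particle brings its genome and any modifications acquired in the cell that made it. It then meets the receptors and defences of the lawn. The outcome can therefore be written as Z = f(G, H, T, D), for phage genotype, producing host, test strain and dose.

Comparing stocks on one lawn at equal titre fixes T and D, leaving G and H. When H differs, it can alter the number of positive lawns severalfold by itself, so genotype cannot be credited. Here H is strain 168 for both stocks. Only G varies, and the ordinary direct comparison is valid.

To measure overlap, let the stocks inhibit a and b isolates, with c shared. There are a + b positive results, and each shared isolate contributes two. The shared fraction is thus the Dice similarity:

2c/(a + b) = 14/26, or about 0.54.

The student can report this value and attribute the difference in inhibition to the phages, naming 168 as their producer. Growing them on further hosts is unnecessary for this question.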